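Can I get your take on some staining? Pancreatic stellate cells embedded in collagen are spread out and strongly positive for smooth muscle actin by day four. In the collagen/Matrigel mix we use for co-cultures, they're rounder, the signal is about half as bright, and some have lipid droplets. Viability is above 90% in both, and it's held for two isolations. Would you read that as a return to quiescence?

I'd read it as a real shift towards quiescence, but would call it "less activated" for now. Rounding, lower smooth muscle actin and lipid droplets all fit, and Matrigel is known to have this effect on stellate cells. Half the signal, with droplets in only some cells, suggests a partial or mixed response.

"Return" also depends on what went in. If the cells were activated on plastic first, reversal is plausible. If they were freshly isolated, the blend may simply have slowed activation.

Next time, take a day zero sample and compare both gels at day four by qPCR for Acta2 and Col1a1, an EdU pulse, and BODIPY alongside the actin stain. Lower transcripts and proliferation than at day zero, with droplets in the dimmest cells, would justify "reversion to a quiescent-like state". Measure total actin signal per cell across the stack, since shape changes apparent brightness, and permeabilise with saponin to preserve droplets. Reactivation after 48 hours in 2 to 5 ng/mL TGF-β1 would show that they remain responsive.

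If the blend contains less collagen, add a collagen-only gel at that concentration, because dilution alone could contribute. With dilute collagen and half or more Matrigel, a blend can be softer than either pure gel and have poorly connected fibrils, which could itself reduce activation. Compare the gels' stiffness by rheometry before crediting Matrigel's ligands. For your co-cultures, this lower baseline is useful, as it leaves room to see activation by the partner cells.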